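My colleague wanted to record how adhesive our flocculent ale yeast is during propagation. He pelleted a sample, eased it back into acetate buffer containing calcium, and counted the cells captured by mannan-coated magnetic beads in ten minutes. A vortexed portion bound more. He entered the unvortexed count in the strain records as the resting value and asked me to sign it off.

I cannot approve that label yet, because both portions went through the centrifuge. With a force-activated adhesin such as Als5p, one pelleting and gentle resuspension can raise binding by more than half, and vortexing still raises it further. His vortex response therefore suggests force sensitivity without showing that the other portion was at rest. Whether pelleting affects this ale strain needs its own test.

He should propagate it in buffered medium with enough calcium for flocculation, then slowly transfer 1 mL directly to each assay tube. Density should come from a separate, discarded sample. Each tube gets about one bead per ten cells and the same shaking, around 170 rpm for ten minutes at most.

Alongside these, he should run cells spun and resuspended in that medium, with and without a minute of vortexing at 2,500 rpm, all in triplicate from two or more cultures. The untouched count belongs in the records. If the spun, unvortexed cells match it within our tolerance, his handling is acceptable, and he can test the acetate buffer separately.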